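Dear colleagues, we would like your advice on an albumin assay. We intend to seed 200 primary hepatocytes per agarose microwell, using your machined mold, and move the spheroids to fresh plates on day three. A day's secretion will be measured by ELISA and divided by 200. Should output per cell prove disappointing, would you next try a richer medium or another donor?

Both changes address the secretion, but your calculation also assumes that everything put into a molded hollow ends up in the object taken out. When a delicate casting is released, its sides can break up into tiny shelves. Whatever settles on them stays behind without having to bind.

Hepatocytes held in this way would miss the transfer but remain in your divisor. A healthy spheroid built from 120 cells would seem to secrete at only 60% of its true rate per cell, and you might discard a good donor.

Taking a mold out of agarose can maroon as many as 10–50% of seeded cells, with most still on the walls at day three. We have only preliminary grounds for those figures, but 200 is just the most that a spheroid could start with. Having us polish or coat the mold would probably change little.

So check collection first. Count about ten dispenses, then scan the entire depth of several wells per casting batch just before transfer. Subtract the cells outside the spheroid from those delivered, and use the remainder as the number collected. If the shortfall is large or erratic, we can make wells without a mold, by blowing filtered 25 °C air at about 10 L/min for 30 seconds onto 100 µL of 1.5% agarose at 40 °C. We would use a flat needle of 260 µm bore held 3 mm above the liquid, and image a trial seeding, in which cells should reach the bottom within about five minutes.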